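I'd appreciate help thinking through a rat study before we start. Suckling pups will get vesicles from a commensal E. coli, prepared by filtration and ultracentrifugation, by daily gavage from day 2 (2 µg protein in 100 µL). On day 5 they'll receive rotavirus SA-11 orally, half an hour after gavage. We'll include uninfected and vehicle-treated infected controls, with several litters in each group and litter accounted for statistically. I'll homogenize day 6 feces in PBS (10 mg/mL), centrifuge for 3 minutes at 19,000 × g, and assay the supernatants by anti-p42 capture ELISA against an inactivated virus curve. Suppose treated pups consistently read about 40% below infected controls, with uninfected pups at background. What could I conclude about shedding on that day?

The p42 antigen is VP6, the abundant middle-layer capsid protein, so your ELISA measures viral antigen in the fecal supernatant, whether or not it belongs to infectious particles. Uninfected pups reading at background show that ordinary fecal material isn't producing the signal, and using several litters guards against one dam explaining the difference.

The step I'd think about is the spin, because a treatment that moved antigen into the pellet could mimic reduced shedding. Three minutes at 19,000 × g clears bacteria and debris, but free rotavirus needs much longer to sediment, so you should lose only a small fraction, and similarly in both groups. For the vesicles to create a 40% gap, they would have to survive gut transit and gather much of the virus into large clumps that withstand homogenization. With only 2 µg given daily, and no particular reason to expect such binding, that is unlikely.

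Stool water also affects a measurement made per weight. However, if treatment eases diarrhea, treated pups will have less dilute feces, which would tend to raise their readings and understate the reduction. Day 6 is also a sensible time to sample, since SA-11 shedding in suckling rats is typically high soon after inoculation. The signal then can include both newly made virus and inoculum passing through, so it describes what is being excreted without identifying which step the vesicles affected.

Provided the readings fall within your standard curve and the difference holds in the litter-adjusted analysis, you could conclude that vesicle treatment reduced rotavirus shedding on day 6 by about 40%, measured as viral antigen per milligram of feces.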